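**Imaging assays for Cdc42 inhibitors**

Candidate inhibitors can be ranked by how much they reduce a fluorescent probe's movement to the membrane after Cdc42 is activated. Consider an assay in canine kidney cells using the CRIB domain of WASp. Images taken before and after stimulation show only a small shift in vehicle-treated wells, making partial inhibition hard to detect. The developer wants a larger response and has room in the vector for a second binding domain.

Place the fluorescent protein between the two CRIB domains, or fuse one CRIB to dimericTomato. Directly adjacent copies can occupy the plasma membrane before stimulation, even with a weak promoter, spoiling the assay's baseline. Both alternatives partly prevent this and relocate better than a single domain.

Evidence for the resting rim is qualitative and limited to one construct in HeLa cells. Therefore, compare each design with free fluorescent protein in unstimulated kidney cells and discard those with strong rims. Rank the remainder by background-corrected cytosolic depletion, 100 × (1 − after/before).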